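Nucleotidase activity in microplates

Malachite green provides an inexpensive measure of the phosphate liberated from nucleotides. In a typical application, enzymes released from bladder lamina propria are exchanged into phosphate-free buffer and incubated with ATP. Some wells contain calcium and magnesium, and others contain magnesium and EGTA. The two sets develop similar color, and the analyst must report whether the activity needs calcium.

A verdict of "calcium independent" could miss two opposing effects. Phosphate comes from both ATP and ADP, and in this mixture EGTA with magnesium can accelerate the first hydrolysis while stopping the second, although the prominent enzyme, NTPDase1, accepts either ion. ADP then accumulates unseen. Set up separate ATP and ADP wells in each buffer, subtract enzyme-free blanks, and measure initial slopes before much substrate is consumed. Calculate the EGTA rate divided by the control rate for each substrate. Published results disagree, so let your own two ratios establish the directions.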